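A marker is known to be exclusive only among the things on which it was tested.

Immunologists remove neutrophils from mice with an antibody against Ly6G. In allergic lungs, however, many eosinophils, another kind of white cell, carry Ly6G too. They can also disappear, probably through direct depletion, and neutrophils get the credit for their work.

Likewise, the surface protein CD115 is often taken to identify macrophages. In the mouse abdominal cavity, cells that appear to be dendritic cells share it, which swells the macrophage count. Both labels merge two populations under one name.

**Exercise**

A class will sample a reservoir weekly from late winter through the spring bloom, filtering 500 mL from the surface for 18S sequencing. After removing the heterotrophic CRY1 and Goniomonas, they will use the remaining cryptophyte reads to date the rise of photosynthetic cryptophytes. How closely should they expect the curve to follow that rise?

**Solution**

It may follow poorly. A naming rule based on characterised organisms is being applied to a whole wild community. The retained genus names act as Ly6G or CD115 does, and cryptophytes lacking visible chloroplasts are the second population. Analogy suggests an overcount but cannot give its timing. Limited field evidence indicates that such cells can dominate before the bloom, so the class could date the rise too early or misjudge the relative heights of peaks.

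Reads cleared of CRY1 and Goniomonas still cannot be called photosynthetic, because other aplastidic cells apparently fall within the photosynthetic genera. The class should date the rise from cells. Fix part of each sample with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it. Label cryptophytes by CARD-FISH with the probe CryptoB, counterstain with DAPI, and plot the concentration of labelled cells showing chloroplast autofluorescence.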